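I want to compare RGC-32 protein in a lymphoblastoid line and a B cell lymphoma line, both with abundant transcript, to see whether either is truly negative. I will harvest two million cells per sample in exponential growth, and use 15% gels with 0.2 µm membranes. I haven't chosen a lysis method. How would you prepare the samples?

People usually fear losing such a small protein through the membrane, but your pore size is suited to it. The harder part is that you hope to interpret an absence. An empty result can arise in the cell or during sample preparation, and the less there is to begin with, the more easily a partial loss erases it. In your pair, a real difference of low versus high could come out as off versus on.

Boiling in 4% SDS sounds exhaustive, yet it underreports RGC-32 in B cell lines. Including 300 mM NaCl strengthens existing bands and uncovers weak ones, perhaps by disrupting charge interactions.

Make 50 mM Tris-HCl pH 6.8, 4% SDS, 10% glycerol, 1 mM EDTA, 0.01% bromophenol blue and 5% β-mercaptoethanol, with and without 300 mM NaCl. Lyse matched pellets in 100 µL of each, including a known expresser, then sonicate and heat identically. Compare them on one blot, and adopt the salt throughout if it reproducibly improves the band.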